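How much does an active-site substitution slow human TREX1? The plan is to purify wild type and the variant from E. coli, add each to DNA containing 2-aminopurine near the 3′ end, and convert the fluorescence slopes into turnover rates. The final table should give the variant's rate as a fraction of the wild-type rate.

Fluorescence increases whichever enzyme frees the reporter, so:

Variant slope = blank drift + foreign nuclease + wild-type carryover + variant catalysis.

Calling all of this background sets the last term to zero without measuring it. SARS-CoV-2 nsp14 D90A/E92A shows the risk. Although considered dead, it produces a slow, nsp10-dependent rise on 2-aminopurine RNA in one preparation or more. Findings vary by lab, with FRET and gels negative elsewhere. For TREX1, that is grounds for checking each term.

Measure drift without enzyme, recording far beyond wild-type completion. With nsp14, assaying separately purified subunits alone and together exposes ordinary nuclease, which needs no partner. TREX1 requires no activating partner either, so that test does not transfer. A mock purification from empty-vector cells is worth trying instead. Address carryover by making fresh variant on equipment never used for wild type.

At equal enzyme concentrations, calculate:

Relative rate = (variant slope − blank slope)/(wild-type slope − blank slope).

Tabulate a reproducible rise as the preparation's activity. If the variant follows the blank, enter "not detected," with a limit established by diluting wild type.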